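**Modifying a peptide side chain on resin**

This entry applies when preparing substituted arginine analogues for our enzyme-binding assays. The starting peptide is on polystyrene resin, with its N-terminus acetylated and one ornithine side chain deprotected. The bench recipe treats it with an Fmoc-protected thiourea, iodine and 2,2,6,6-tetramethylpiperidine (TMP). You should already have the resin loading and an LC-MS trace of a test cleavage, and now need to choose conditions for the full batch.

1. **Identify the reacting nitrogen, because it decides the base.** Iodine generates a carbodiimide from the thiourea. Secondary amines such as a morpholino NH lose part of this intermediate to TMP, and those couplings need N-ethylmorpholine in generous excess instead. The ornithine side chain is a primary amine, so that concern does not apply.

2. **Swell the resin in dry dichloromethane.** It opens up polystyrene far better than acetonitrile does, and keeping water out limits urea formation.

3. **Couple with iodine and TMP at the bench recipe's amounts.** Primary amines couple well with this base, so a substitution would only add development work.

4. **Work manually in a fritted syringe and wash thoroughly.** Sulfur precipitates during the reaction and can clog synthesizer lines.

5. **Cleave a few beads for LC-MS.** The neutral product should equal the cleaved starting peptide plus the thiourea minus 33.99 Da, allowing for any groups removed by cleavage. Subtract another 222.07 Da after Fmoc removal.

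6. **Repeat the coupling if starting peptide remains.** It is easier to finish the reaction on resin than to separate the two peptides later.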